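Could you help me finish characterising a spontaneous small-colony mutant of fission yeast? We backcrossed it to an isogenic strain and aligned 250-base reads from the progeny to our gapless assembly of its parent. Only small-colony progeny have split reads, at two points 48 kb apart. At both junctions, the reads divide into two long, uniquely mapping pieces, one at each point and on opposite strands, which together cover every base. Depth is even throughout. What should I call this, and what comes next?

Both pieces of your split reads map uniquely, with nothing left over. False breakpoints arise when sequence absent from the reference gets parked on a matching repeat, and your junctions involve neither unexplained sequence nor repeats. Take the alignments at face value: two strand-switching junctions with unchanged depth indicate a 48 kb inversion.

Read the coordinates from the splits, type the remaining progeny by ordinary junction PCR, and see which genes or promoters the ends interrupt. Then test whether an intact copy of each candidate restores colony size.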